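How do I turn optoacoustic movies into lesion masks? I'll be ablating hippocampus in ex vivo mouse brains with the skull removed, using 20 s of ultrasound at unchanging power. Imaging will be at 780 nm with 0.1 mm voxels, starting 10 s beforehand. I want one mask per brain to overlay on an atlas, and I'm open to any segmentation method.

Best answer: People will warn you about skull distortion, but you have no skull in the way. Think instead about segmenting an object that changes its own lighting as it forms. Intensity methods assume that the inside stays distinguishable by level, and self-shading breaks that assumption. Heated brain brightens, then can darken on coagulating, probably from increased scattering. A threshold could hand you a hollow mask made mostly of warm, intact tissue.

Segment by time course, looking for heating curves that are cut short. After baseline normalisation, average within nested ellipsoids in 0.25–0.5 mm steps, and fit an exponential approach to a plateau using only power-on frames. Select shells that rise above noise, then turn, and give R² under about 0.95. Fill inward from the outermost one, treating its thickness as your uncertainty despite the fine voxels. Results elsewhere are mixed, so compare a few masks with histology and adjust the cutoff before batch processing.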